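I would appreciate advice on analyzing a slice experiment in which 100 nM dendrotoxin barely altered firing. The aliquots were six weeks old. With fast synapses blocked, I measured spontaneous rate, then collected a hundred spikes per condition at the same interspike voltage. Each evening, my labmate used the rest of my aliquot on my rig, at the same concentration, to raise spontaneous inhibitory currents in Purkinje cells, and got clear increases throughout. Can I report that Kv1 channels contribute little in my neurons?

Yes, provided that your confidence intervals are narrow enough. A null result with dendrotoxin is doubtful when the stock is more than about four weeks old and nothing shows that it still works, because frozen aliquots may lose activity. Your labmate's recordings settle that question. The same aliquots acted on a known responder through the same rig each day, which counts for more than their age. There is no reason to replace the toxin or redo the experiment.

Go ahead with an ordinary paired analysis. Align the spikes by their peaks, average them for each condition, and take threshold at 10 V/s. Your interspike voltages already match. Subtract control from toxin values for each cell, plot those differences, and calculate the mean and its 95 percent confidence interval. Do likewise for spontaneous rate.

For scale, responsive neurons may show thresholds about 1.5 to 4 mV lower and firing about 15 to 20 percent faster. If your intervals rule out meaningful changes, report that these channels contribute little to somatic firing under your conditions.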